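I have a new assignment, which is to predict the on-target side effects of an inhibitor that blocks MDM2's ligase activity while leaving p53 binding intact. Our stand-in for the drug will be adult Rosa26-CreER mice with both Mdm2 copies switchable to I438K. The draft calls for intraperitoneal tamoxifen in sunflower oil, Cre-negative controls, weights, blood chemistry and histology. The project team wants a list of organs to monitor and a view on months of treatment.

My organ list will depend heavily on how I deliver the tamoxifen. As drafted, the mutants would develop diarrhea and gut damage and lose weight to humane endpoints. The controls would stay well, and I would tell the team that losing ligase function is lethal in itself. Yet the same doses given subcutaneously switch the allele efficiently and raise p53 with essentially normal weight and gut histology. Controls without the induced mutation can't show that it is harmful in combination with a procedure.

I will therefore work in this order.

1. I'll check that the mice exceed 20 g, then dose mutants and controls subcutaneously with 3 mg on day 1 and 2 mg daily on days 2–4.
2. I'll follow weight daily around induction and collect early tissues for gut histology, Mdm2 recombination and p53 accumulation.
3. I'll measure plasma lipase and liver enzymes early and again later. I expect lipase to stay high, signaling pancreatic damage, and liver enzymes to rise mildly and settle.
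4. I'll measure recombination again in the long-term animals. Unswitched cells may repopulate tissues, so months of apparent health don't by themselves show that the function is dispensable.
5. I'll watch males for hernias, which bring some to humane endpoints at about two months. These occur regardless of genotype and won't go on the side-effect list.

Can I be sure this will work? For inducing this line without the gut injury, yes. What is less certain is why the route matters. Oil in the abdomen might stress the gut as p53 builds up. Alternatively, more tamoxifen might reach the gut sooner, harming sensitized cells or switching them quickly enough to uncover a real phenotype. That last possibility keeps me from promising that a fast-acting drug will spare the intestine.

I'll build the forecast on subcutaneously induced mice, put the pancreas first, note the transient liver signal, and describe the gut injury as dependent on induction route.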